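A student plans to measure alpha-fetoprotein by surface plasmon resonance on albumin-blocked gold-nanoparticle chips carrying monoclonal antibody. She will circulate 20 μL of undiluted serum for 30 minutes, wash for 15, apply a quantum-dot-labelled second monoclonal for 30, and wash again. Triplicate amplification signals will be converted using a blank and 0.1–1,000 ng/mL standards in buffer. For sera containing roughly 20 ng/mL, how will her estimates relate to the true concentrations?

The main question is whether buffer standards can stand in for undiluted serum. Serum shifts the bulk refractive index and leaves some protein even on an albumin-blocked chip, which could swamp direct detection of 20 ng/mL AFP. However, she measures the additional signal from the quantum-dot antibody after washing. The bulk shift has gone by then, and remaining adsorbed protein is largely part of the baseline.

Serum could also slow capture because it is more viscous. As a rough estimate, a viscosity 1.5 times that of buffer would lower capture by a quarter if binding were entirely transport-limited. Recirculating only 20 μL for 30 minutes should narrow that gap, as sample depletion and binding kinetics also limit uptake. Heterophilic antibodies could bridge the two monoclonals and inflate a result, but that affects occasional sera and is unlikely to bias the whole set.

Her estimates should therefore be close to the true concentrations, around 20 ng/mL, perhaps slightly low. That level is well within her standards. She should measure amplification from the washed, post-serum baseline, and a spiked serum would quantify any small recovery loss.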